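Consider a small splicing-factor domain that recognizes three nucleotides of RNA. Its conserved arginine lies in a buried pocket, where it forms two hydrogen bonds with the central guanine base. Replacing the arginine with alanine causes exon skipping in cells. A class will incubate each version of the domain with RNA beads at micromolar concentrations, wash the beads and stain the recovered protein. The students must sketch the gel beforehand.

Sketch a substantially fainter mutant band. Recovery can stay near normal when a long, tight-binding channel loses one outer backbone contact, because the other contacts keep it bound at micromolar concentrations. This arginine instead makes a buried, base-specific interaction in a tiny interface, leaving little to compensate for its removal. The ordinary expectation of poor capture and rapid loss during washing therefore applies. Outcomes differ between labs, so verify the sketch by running matched inputs, washing both samples identically and comparing the fractions recovered.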